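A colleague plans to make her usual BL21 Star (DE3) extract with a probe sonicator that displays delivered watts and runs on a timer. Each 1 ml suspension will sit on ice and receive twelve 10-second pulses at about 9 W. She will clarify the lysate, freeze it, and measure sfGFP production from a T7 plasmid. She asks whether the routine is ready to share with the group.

Converting the settings to energy shows that it needs a change. Nine watts for 120 seconds delivers about 1,080 J/ml, which over-sonicates the suspension. Such lysate produces more protein after run-off, even though this strain normally goes without it. If she keeps twelve pulses, she should incubate the clarified lysate at 37°C for an hour, centrifuge it (12,000 RCF, 10 minutes, 4°C), and freeze the supernatant. Since that might restore only part of the yield, the shared routine should specify six pulses, about 540 J/ml, with direct freezing after clarification.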